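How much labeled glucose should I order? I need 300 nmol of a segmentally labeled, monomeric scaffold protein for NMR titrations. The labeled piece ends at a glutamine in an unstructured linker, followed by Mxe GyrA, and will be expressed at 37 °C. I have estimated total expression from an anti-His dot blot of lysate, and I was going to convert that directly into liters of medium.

Settle the junction before budgeting. Your blot also counts fragment already hydrolyzed in cells, potentially half with Gln, Lys or Arg. Gln may ligate poorly too, though that evidence is slim. Substitute Gly despite its low cleavage ranking: it usually stays at least nine-tenths intact and releases well in 200 mM MESNA.

Reports are mixed, so measure each factor below in an unlabeled run, judging intactness on a thiol-free gel:

Liters = 300 nmol ÷ (nmol expressed per liter × fraction intact × fraction thiolyzed × fraction ligated).

Order glucose for that volume.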